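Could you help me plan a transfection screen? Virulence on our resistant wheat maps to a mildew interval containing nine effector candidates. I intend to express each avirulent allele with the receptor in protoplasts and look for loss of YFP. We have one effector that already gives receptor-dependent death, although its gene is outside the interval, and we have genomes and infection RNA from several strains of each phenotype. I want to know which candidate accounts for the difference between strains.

Start with the effector you already have, because it decides the layout.

1. Confirm its position, then compare its sequence and expression in a few virulent and avirulent strains. If its variation follows the phenotype, begin with pairwise tests. If it is outside the interval, intact and expressed in both groups, your locus may encode a suppressor, and the first screen needs the wells below.

2. Establish that this trigger plus the receptor lowers YFP in wheat protoplasts. Do that before relying on another species. Pm4 with its trigger AvrPm4, for example, kills wheat protoplasts but not Nicotiana benthamiana leaves.

3. Include reporter-only and receptor-only controls, since a transfected receptor can cause some death itself. Pm4b-V2 does, so the amounts for Pm4b are 0.5 pmol of plasmid for each of its two isoforms, against 3 pmol each for effector and reporter. For another receptor, check the dose yourself.

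4. Clone all nine candidates from both a virulent and an avirulent strain. Test every allele with receptor alone and with receptor plus trigger. This is the change that matters most.

5. Run receptor plus trigger without a candidate as your reference, and bring all wells to equal DNA with GUS plasmid.

6. Look for a virulent allele that preserves more fluorescence than the reference while its avirulent counterpart does not.

Your original plan detects only recognition, and it would miss the main determinant of virulence on Pm4. That protein, SvrPm4, causes no death with Pm4b alone. Yet one virulent isolate's version reduces AvrPm4-triggered death in protoplasts stably overexpressing Pm4b, and an avirulent isolate's version does not. Its role during infection is inferred from association and linkage, and a hit of yours would likewise show suppression directly only in protoplasts.

If your trigger is intact and expressed in both groups, put all eighteen alleles into both backgrounds on the first run.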